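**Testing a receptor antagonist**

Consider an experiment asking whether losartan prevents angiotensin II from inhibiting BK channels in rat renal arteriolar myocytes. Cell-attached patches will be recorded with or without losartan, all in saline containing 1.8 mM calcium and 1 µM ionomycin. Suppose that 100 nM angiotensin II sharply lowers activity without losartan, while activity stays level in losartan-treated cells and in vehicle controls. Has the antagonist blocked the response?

Yes. A flat trace cannot exclude inhibition when these cells receive angiotensin II alone, which raises calcium without detectably altering BK activity. Here, however, ionomycin holds calcium high in every group, and the cells without losartan show that these conditions reveal inhibition. The ordinary interpretation therefore applies.

For each patch, calculate 1 − NPo(after)/NPo(before), where NPo is channel number multiplied by open probability, and compare the groups. Conclude that losartan blocks the inhibition that angiotensin II produces at high calcium.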